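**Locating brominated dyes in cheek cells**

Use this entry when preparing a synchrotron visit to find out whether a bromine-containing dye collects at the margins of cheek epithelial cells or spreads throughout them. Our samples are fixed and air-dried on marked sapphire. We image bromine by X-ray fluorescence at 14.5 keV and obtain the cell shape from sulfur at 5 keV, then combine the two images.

A cell can shrink while being mapped at 5 keV, even after it has been fixed and dried. Not every lab finds this, so verify it for each preparation.

1. Photograph the targets, so that their original dimensions are known.
2. Set focus and dwell on other cells, because test exposures also deliver dose.
3. **Collect all bromine maps first, keeping full spectra.** If the outline came first, dye on a receding margin could appear to have penetrated the cell.
4. **Collect sulfur last, as quickly as a clear edge allows.** Any contraction then comes too late to affect the dye map. Leave this step out if the first spectra already show the shape.
5. Take new photographs and look for size changes or slow-axis distortion, since cells can move partway through a raster.
6. Fit the spectra, align on the marks and compare sulfur with first-scan zinc. Alignment removes drift but leaves deformation.
7. If the edges differ by over a beam width or so, reduce exposure or outline from zinc or the original photograph, which both predate the 5 keV scan.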